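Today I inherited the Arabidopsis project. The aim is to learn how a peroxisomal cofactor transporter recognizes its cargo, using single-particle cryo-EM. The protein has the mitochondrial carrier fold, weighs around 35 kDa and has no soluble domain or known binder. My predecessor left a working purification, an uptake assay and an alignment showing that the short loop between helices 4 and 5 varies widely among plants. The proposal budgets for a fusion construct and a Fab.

Extra mass will only help if it stays put. A BRIL fusion could hinge at its junctions, leaving me a well-resolved Fab beside a smeared transporter.

That variable loop offers another route. Uncoupling protein 1 has a published nanobody against the equivalent loop, and coming from another organelle does not disqualify it as a donor. If the lengths match and my loop tolerates mutation, I will overlay the structures and transplant the full epitope segment, joining at matching backbone positions with the register intact and no linkers. I must also carry over nearby residues that prop up the loop or meet the nanobody.

Next I will copy TC-Nb4's Fab-contacting framework residues into the nanobody, keeping its antigen contacts, so that NabFab can bind. The chimera, nanobody, NabFab and elbow-stiffening anti-Fab nanobody must coelute before I freeze anything.

I cannot assume this transfers to a plant carrier. Expression and uptake should resemble wild type, and pilot maps should show detail in the transporter's helices. Otherwise I will revert to BRIL. The transplanted loop stays out of my interpretation.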